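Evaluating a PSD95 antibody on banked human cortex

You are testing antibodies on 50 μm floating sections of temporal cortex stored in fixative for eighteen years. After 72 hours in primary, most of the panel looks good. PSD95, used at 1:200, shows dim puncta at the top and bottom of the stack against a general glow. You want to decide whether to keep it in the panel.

**Likely cause:** Although this resembles epitope loss, the antibody may be running out or diffusing slowly.

**Remedy:** Reduce the glow by placing unstained sections under ultraviolet light for 18–24 hours. Stain again, but after 72 hours exchange the primary for a fresh 1:200 preparation and incubate for 72 more. At 100 μm, apply primary three times and secondary twice. Retrieval and clearing are not required.

**Check:** These schedules rest largely on visual assessment, so confirm that puncta appear throughout the depth and are absent without primary. Switch antibodies if three rounds fail.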